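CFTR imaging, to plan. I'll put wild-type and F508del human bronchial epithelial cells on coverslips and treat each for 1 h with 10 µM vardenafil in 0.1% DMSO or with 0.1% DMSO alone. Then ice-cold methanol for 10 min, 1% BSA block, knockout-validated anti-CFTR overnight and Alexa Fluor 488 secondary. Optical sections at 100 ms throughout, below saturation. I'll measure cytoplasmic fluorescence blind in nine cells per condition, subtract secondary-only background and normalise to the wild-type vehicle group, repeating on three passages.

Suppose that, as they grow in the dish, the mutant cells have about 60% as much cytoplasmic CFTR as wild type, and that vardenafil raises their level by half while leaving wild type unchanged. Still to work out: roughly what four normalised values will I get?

I'll start with what methanol fixation relies on. It suits thin cell layers and proteins that precipitate in place, while lipids and some small soluble proteins wash away. Could it remove mutant CFTR preferentially? Both forms are large integral membrane proteins, whether in the endoplasmic reticulum or in vesicles, so I expect similar retention in these coverslip cultures. Losses would have to differ substantially between groups to change the pattern, and I see no reason for that. With a validated antibody, fixed unsaturated exposures and background subtraction, fluorescence should roughly track cytoplasmic CFTR.

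I also wonder whether DMSO shifts the baseline, since the 60% figure describes untreated cells. At 0.1% for an hour, it is far below the percent-level concentrations associated with chemical chaperone activity. It is also present in all four groups, so any shared proportional effect cancels, and a sizeable mutant-specific effect is unlikely.

I therefore expect about 1.0 for wild type with vehicle, 1.0 for wild type with vardenafil, 0.6 for F508del with vehicle and 0.9 for F508del with vardenafil, the last being 0.6 multiplied by 1.5.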